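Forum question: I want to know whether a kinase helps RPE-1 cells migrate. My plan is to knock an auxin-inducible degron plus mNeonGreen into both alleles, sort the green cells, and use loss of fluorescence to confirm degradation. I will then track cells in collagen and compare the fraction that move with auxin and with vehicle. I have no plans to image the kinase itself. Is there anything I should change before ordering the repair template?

Best answer: The green fusion is the usual choice because it simplifies sorting, but it can partly disable the kinase. If migration needs high activity, your vehicle cells will already behave like a knockdown. Auxin could then remove the protein perfectly and change nothing you score.

Leave out mNeonGreen, and fuse only a linker, a minimal degron and HA. Enrich with a separately expressed drug marker or transient fluorescent Cas9, then clone and genotype. Establish depletion with an anti-HA blot over a time course.

In collagen, run the untagged parent and your clone, each with and without auxin, in at least three biological replicates. Call the untreated parent's moving fraction P, the clone's with vehicle V, and the clone's with auxin I. The tagging cost, 1 − V/P, should be near zero, and auxin should leave the parent unchanged. Your depletion effect is 1 − I/V.

The evidence for this problem comes from one protein, and tag size is an unproven cause. Small tags can also do harm, so keep the parental comparison.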